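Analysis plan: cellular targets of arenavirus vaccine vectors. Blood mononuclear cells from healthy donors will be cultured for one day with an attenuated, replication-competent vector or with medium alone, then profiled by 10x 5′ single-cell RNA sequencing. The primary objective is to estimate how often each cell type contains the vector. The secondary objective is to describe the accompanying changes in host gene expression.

Rationale. We will measure vector RNA directly in standard gene expression libraries. Its lack of a poly(A) tail might suggest that dedicated primers are required, but the supplied oligo-dT recovers it readily. Redesigning the chemistry would add cost and validation work to obtain a signal that is already accessible.

Libraries. The kit will be used without modification, with a target of at least 30,000 reads per cell. Where rare dendritic subsets are of interest, HLA-DR-positive cells will be enriched before loading. Those estimates will remain imprecise, as 3,000 enriched cells supply only dozens per subset.

Reference. Detection depends on this step. The coding sequences of NP, GP, L, Z and the transgene will be appended to the human genome and annotated as genes. All samples, including medium controls and any earlier libraries, will be aligned to this combined reference.

Endpoints. Detection of any vector gene will define a positive cell. The primary endpoint will be positive cells divided by total cells for each donor and cell type. Depth-normalized NP expression in positive cells will be presented separately, because load need not track frequency.

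Quality control. We anticipate no signal in controls, signal in approximately one monocyte in three at a multiplicity of one, substantial signal in dendritic cells and little in lymphocytes. Unexposed controls contain no ambient vector RNA, so that background will be assessed in empty droplets and lymphocytes from exposed cultures. If it is appreciable, the positivity threshold will be increased.

Host response. Positive, exposed negative and control cells will be contrasted within each cell type, to help separate responses associated with vector RNA from bystander effects.

Contingency and limits. Custom primers will be considered only if detection remains poor despite independent evidence of infection. Expectations rest on narrow evidence and may not transfer to other doses or times. Sensitivity is unknown, so negative calls will not exclude infection, and positive calls will not establish productive infection.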